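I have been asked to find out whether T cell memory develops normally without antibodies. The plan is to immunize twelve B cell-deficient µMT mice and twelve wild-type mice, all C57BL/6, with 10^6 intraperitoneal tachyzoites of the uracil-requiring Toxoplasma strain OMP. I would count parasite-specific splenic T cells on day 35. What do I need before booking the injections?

A snap verdict that these mice are too immunodeficient for OMP would be wrong. I remember that this same inoculum multiplies in C57BL/6 Rag1−/− mice without reverting and kills them in two to three weeks. That is why I would pilot any new pairing past day 21, with wild-type controls and humane endpoints.

My knockouts, however, lack only B cells, and such mice survive this dose by this route on this background. I will do the routine stock culture with and without uracil and book all 24 for the day 35 harvest.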